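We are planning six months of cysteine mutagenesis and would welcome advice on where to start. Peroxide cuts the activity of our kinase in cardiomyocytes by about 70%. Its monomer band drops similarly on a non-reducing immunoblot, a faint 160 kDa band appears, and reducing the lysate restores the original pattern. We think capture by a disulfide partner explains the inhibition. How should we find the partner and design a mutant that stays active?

First measure how much kinase is actually captured, using a diagonal gel. Most of the missing protein could be oxidized monomer that your antibody cannot see. Reducing the lysate would restore that signal too.

Alkylate control and treated cells with N-ethylmaleimide before lysis, then separate without reductant. Excise the lanes, reduce them (start at 500 mM DTT, 65 °C, 15 minutes), and run each sideways into a second gel under reducing buffer. On unsaturated blots, divide the off-diagonal signal at monomer height by all signal at that height. Titrate DTT to maximal recovery, include a known disulfide dimer, and verify that alkylation preserves detection.

If the fraction approaches 70%, capture could explain the inhibition, and identifying the partner by mass spectrometry makes sense. If it is small, a mutant that only prevents capture may rescue little activity, so investigate modifications of the monomer first.

Such masking has been inferred for only one protein, and poor gel entry can undercount complexes. Even so, a rough measurement should precede six months of cloning.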